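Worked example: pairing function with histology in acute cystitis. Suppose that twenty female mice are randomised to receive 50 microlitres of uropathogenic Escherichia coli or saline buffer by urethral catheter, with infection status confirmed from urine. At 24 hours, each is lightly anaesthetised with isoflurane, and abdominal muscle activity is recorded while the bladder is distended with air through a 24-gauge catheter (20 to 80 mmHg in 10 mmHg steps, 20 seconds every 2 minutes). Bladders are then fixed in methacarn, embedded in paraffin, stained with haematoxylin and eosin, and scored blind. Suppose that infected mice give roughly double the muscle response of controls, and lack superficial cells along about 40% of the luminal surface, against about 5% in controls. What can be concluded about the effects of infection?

My first thought is that the histology comes from bladders that have already been catheterised and inflated to 80 mmHg, well above normal voiding pressure. Could that have stripped the superficial cells? The controls went through the same instillation, distension and processing, and they lack only about 5% of their surface. That puts a rough ceiling on what the procedure does to a healthy bladder, and it is far short of 40%.

I also wonder whether infection loosens cells that distension then dislodges, which the controls would not reveal. That could add something to the 40%, but the extra loss would still be caused by infection. Shedding of superficial cells is also a well-established response to uropathogenic E. coli, under way within hours, so extensive loss at 24 hours needs no mechanical explanation. I would need undistended infected bladders only if I wanted the exact extent of shedding before inflation.

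Then I consider whether the two findings explain each other. Losing the barrier could expose sensory nerves to urine, but inflammatory mediators and bacterial products could sensitise the pathway independently. Both routes are plausible, and this design does not separate them. That limits any mechanistic claim, while leaving the randomised comparison intact.

I would conclude that, at 24 hours, infection roughly doubles the visceromotor response to bladder distension, consistent with bladder hyperalgesia, and causes substantial loss of superficial urothelial cells, about 35 percentage points above identically distended controls. Both effects can be attributed to infection, although the experiment does not show that the cell loss causes the hypersensitivity.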